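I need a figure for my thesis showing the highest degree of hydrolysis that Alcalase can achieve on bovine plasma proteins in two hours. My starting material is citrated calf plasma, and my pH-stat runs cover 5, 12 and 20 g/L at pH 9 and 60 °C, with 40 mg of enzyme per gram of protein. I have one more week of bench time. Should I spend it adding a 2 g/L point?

Spend the week on dialysis. Plasma's small solutes can hold hydrolysis about a third low even at 5 g/L, and further dilution keeps their proportion to enzyme the same.

Dialyse cold through a roughly 14 kDa membrane, replacing the distilled water until its conductivity settles near 1 µS/cm. Measure the retained protein and recalculate loadings and enzyme from that result. Rerun 5 and 20 g/L beside untreated controls, since the gain is not established across plasma sources. Plot both, with the dialysed runs showing what the proteins can reach under your conditions.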